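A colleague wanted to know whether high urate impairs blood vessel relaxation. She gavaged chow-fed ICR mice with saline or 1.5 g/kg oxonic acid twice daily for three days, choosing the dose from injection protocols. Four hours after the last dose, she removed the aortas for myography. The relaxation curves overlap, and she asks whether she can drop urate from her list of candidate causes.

She cannot yet, because urate may never have risen. That regimen can leave four-hour plasma concentrations near control values. Responses vary between laboratories, so she should measure urate at one, two, four and eight hours after saline, inhibitor, inosine and both. Including 1.5 g/kg inosine per dose yields only about 120 µM. Once exposure is confirmed, she should compare vessels from the combination and inhibitor-only groups. Alternatively, a week of oral potassium oxonate alone at 250 mg/kg daily can raise urate in Kunming mice, although the accompanying kidney injury would complicate her interpretation.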